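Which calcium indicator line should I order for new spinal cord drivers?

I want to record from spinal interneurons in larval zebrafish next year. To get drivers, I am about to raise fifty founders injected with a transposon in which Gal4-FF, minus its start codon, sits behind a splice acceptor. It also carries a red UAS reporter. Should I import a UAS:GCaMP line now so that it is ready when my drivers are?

Fix the trap first, or you may have no drivers to cross. Gal4 without a start codon is made only as a fusion at endogenous levels, where Gal4-FF can be too faint to yield any lines from fifty founders. Switch to Gal4-VP16, whose overexpression toxicity hasn't been apparent in such fusions. The evidence is from a single backbone, so inject both versions (25 pg plasmid, with and without 25 pg transposase mRNA) and image identically at three days. If Gal4-FF is dimmer, don't raise it. Order GCaMP once a vector passes.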